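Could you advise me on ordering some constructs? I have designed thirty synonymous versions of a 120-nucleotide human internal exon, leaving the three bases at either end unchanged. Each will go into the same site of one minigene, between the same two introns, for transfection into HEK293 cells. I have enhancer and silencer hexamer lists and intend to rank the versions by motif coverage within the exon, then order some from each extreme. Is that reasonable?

Yes, go ahead. Exon-only scores mislead when candidates come from different surroundings, since a segment may look good merely because its whole region does. That calls for scoring each against its own flanks. Your versions all share the same introns, so that adjustment would use one background value per list and would add nothing to either ranking.

For each list, mark the exonic positions covered by a motif, counting each once, and divide by the length scanned. Order some versions rich in enhancers and poor in silencers, and some with the reverse pattern, then measure inclusion by RT-PCR.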